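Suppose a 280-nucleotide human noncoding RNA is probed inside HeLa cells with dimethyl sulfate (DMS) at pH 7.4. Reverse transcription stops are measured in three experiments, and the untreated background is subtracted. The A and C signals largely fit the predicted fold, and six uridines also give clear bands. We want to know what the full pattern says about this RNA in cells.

A band arises when DMS reaches a base and forms an adduct that halts reverse transcriptase. Under light treatment, approximately:

net signal ∝ accessibility × chemical reactivity × stopping probability.

Ordinary U has low reactivity near neutral pH. A strong band therefore suggests either an unusual environment or a different base. Pseudouridine fits the second explanation, because it sequences as U and apparently reacts more readily. Its mechanism is unsettled and findings conflict between laboratories, so test this locally.

One signal cannot separate these factors. It follows that we should report all six bands, restrain folding with A and C alone, and measure base identity with structure removed.

Denaturation removes the accessibility term, so incubate about 30 micrograms of DMS-unexposed total RNA in urea-bicine-EDTA near pH 9 with the carbodiimide CMCT (0.17 M, 10 minutes, 37 °C). Alkali supplies specificity, so precipitate and apply 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, four hours, 37 °C). Adducts remain on pseudouridine N3.

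Stops exceeding a control without CMCT now indicate modification. Matching DMS bands probably represent accessible pseudouridines, leaving local environment as a possible explanation for those that test negative.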